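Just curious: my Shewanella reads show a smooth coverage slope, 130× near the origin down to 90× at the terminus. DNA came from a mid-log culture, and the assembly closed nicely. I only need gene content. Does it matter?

No, that slope is normal for a mid-log culture, and you can go ahead with annotation. Many of the cells were partway through replicating their chromosome when you harvested them, so they carried more copies of the DNA near the origin than near the terminus. Your ratio of about 1.4 is unremarkable for growing Shewanella, and 90× at the lowest point is ample. A smooth gradient without abrupt steps is also mildly reassuring about the assembly.

For gene content, I'd annotate with Bakta, or PGAP if the genome is going to NCBI, and run CheckM2 as a routine check. A closed isolate genome should come out close to 100% complete with very little contamination. If it is a nanopore-only assembly, inspect the reads before believing that an interesting gene is frameshifted, since leftover homopolymer errors can create false pseudogenes. Small plasmids can also go missing from long-read assemblies, especially with ligation or size-selected libraries, so the unmapped reads are worth a quick look.

The slope would only matter if you used depth to estimate gene copy number, in which case you should compare each gene with its neighbours rather than the genome average. Harvesting in stationary phase will give flatter coverage if you ever want it, but there is no reason to resequence this one.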